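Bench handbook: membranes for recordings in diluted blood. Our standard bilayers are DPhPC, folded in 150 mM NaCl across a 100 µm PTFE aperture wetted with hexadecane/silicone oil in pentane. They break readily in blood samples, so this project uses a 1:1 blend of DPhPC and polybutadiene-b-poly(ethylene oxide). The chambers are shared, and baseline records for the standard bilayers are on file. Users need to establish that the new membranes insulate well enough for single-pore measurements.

The essential change is to leave out the silicone oil. The blend is reported to leak with it, although DPhPC seals either way. Our good lipid records therefore do not validate the standard pretreatment for this project.

1. Take a chamber and film free of silicone residue. Shared equipment may carry oil from earlier work.

2. Apply one drop of 4% v/v hexadecane in pentane to the aperture and wait about two minutes. The pentane evaporates, while the oil remains as the membrane's supporting rim. Treat lipid controls the same way, because this oil suits both compositions.

3. Add buffer, followed by the blend at 5 mg/mL in pentane. Lower and raise the liquid past the aperture to fold the membrane, then allow five to ten minutes for it to equilibrate.

4. Before adding protein, read the steady currents at zero and at a test voltage, and calculate G = [I(V) − I(0)]/V. The subtraction removes the offset. As a rule of thumb, accept less than 0.1 nS, which is 10 pA at 100 mV.

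5. Measure capacitance, since a thick plug of oil also passes very little current.

6. If the blend leaks, investigate the oil before the polymer. Refolding does not replace the rim. Prepare several independent membranes for each of the four combinations of composition and pretreatment. High conductance found only in the blend with silicone points to incompatibility.

7. Add pores and measure their conductance afresh. A pore that assembles in several sizes may insert preferentially as a smaller form in the hybrid.

Support for the oil rule is qualitative. It covers one copolymer, with blocks of about 650 and 350 g/mol, at apertures near 100 µm in 150 mM NaCl. Stronger salt would be expected to increase any leak current, though that is an inference. Run the comparison in step 6 whenever you change the polymer, ratio or buffer. Projects using only DPhPC can keep the standard oil mixture.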